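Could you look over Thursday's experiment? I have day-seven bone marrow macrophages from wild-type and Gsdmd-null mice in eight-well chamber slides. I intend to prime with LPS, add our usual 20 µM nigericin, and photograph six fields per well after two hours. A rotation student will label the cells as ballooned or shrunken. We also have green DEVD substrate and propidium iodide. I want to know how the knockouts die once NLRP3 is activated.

Your student could label every cell accurately and still reach the wrong answer. Nigericin can balloon these knockouts despite active apoptotic caspases, probably because the ionophore upsets their osmotic balance. Use ATP, which should let them shrink and fragment.

1. Prime both genotypes for three hours with 100 ng/mL LPS. Include NLRP3-inhibited wells, since ATP itself causes blebbing.
2. Two hours before stimulating, add the substrate and 0.1 µg/mL propidium iodide.
3. Take baseline pictures, add 5 mM ATP, and film at once, collecting frames every few minutes past the two-hour mark.
4. Subtract each cell's green onset time from its red onset time. Pyroptotic cells go green too, so you need the order of the colors.
5. Call a cell apoptotic if it shrinks, fragments, and has a delay clearly above the wild-type range. Call it lytic if it swells and both colors arrive together. Mark mismatches as ambiguous and ignore passing blebs.

Not every lab sees the same trigger effect, so keep a few nigericin chambers to check it in your cells.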